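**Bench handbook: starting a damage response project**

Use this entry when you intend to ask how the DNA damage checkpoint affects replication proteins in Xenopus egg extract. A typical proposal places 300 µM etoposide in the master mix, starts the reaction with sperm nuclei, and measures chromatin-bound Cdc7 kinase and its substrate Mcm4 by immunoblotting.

1. **Compare two dosing times first.** Give etoposide or vehicle at 0 or 30 minutes, using sperm at 10 ng DNA/µl and 23 °C. In this extract, time-zero treatment restricts nuclear size and reduces bound Cdc7. Outcomes differ from lab to lab, so verify this in yours.
2. **Duplicate everything with 5 mM caffeine.** Caffeine inhibits the checkpoint, yet the early Cdc7 loss remains. Without these tubes, you would blame signaling for it.
3. **Sample on one clock.** Blot Cdc7, Mcm4 and a checkpoint marker at equal intervals after sperm addition, and size nuclei at 90 minutes. The marker matters because activation after late dosing can't be assumed.
4. **Choose from the results.** Delay dosing if only early treatment gives small nuclei or caffeine-resistant loss and late treatment still signals. Change nothing if neither does. If both do, or late signaling is absent, test aphidicolin likewise.

*A new student asks, "Why does Cdc7 drop, and do we need to know before starting?"*

Etoposide traps topoisomerase II on DNA. Doing so while sperm decondense probably disrupts nuclear assembly and hence Cdc7 recruitment, though the trapped enzyme might obstruct Cdc7 directly. The comparison guides you under either explanation, so run it now and use the timing it supports.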